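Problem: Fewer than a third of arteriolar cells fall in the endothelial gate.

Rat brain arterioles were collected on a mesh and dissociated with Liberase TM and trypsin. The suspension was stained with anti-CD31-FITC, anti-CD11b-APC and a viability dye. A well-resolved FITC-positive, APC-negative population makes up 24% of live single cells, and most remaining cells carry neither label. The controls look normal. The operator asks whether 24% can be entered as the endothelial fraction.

Action: Enter 24% as the endothelial fraction of the suspension.

A FITC gate in these digests needs reinterpreting when the reagent behind it is Griffonia simplicifolia lectin. Despite its use on mouse brain endothelium, that lectin can label smooth muscle in this rat preparation, although findings differ among labs and anyone using it should check it against CD31. Here the FITC is attached to the CD31 antibody itself, and myeloid cells are excluded in their own channel. The ordinary reading therefore applies.

Complete the analysis as usual.

1. Exclude debris, doublets and dead cells.
2. Set the FITC and APC boundaries from the controls.
3. Divide the CD31-positive, CD11b-negative count by the live single-cell count and multiply by 100.
4. Report the value with its gate definition.

An unstained majority is no sign of failure. Arterioles have a muscular wall, so many of the cells they release should lack both CD31 and CD11b. There is no reason to repeat the digest or rename the population.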